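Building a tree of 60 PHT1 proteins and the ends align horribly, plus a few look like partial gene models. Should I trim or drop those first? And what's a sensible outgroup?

Deal with the partial models first, then realign, and trim last, since fragments distort both the alignment and the trimming. Full-length PHT1s are usually about 520 to 550 residues with 12 transmembrane helices, so inspect anything under roughly 450. Look for a better model in a newer annotation or transcript data, and drop those still missing more than about 30%. If a fragment matters, add it afterwards with MAFFT --addfragments and treat its position cautiously.

Ragged ends are normal in this family. Align with MAFFT L-INS-i, trim with trimAl -automated1, and check that the helices survive. ClipKIT is a gentler option if you lose too much. Then run IQ-TREE with -m MFP -B 1000 -alrt 1000, trusting branches with ultrafast bootstrap of at least 95 and SH-aLRT of at least 80.

For an outgroup, use two or three fungal homologues, including yeast Pho84, if your set spans land plants. If it is all angiosperms, Physcomitrium or Marchantia PHT1s are closer and align better, though ancient duplications can keep them from forming one clean outgroup. Avoid PHT2, PHT3 and PHT4, which are too distant.

Keep one isoform per gene, and run the tree once without the outgroup to see whether its long branches shift your clades.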